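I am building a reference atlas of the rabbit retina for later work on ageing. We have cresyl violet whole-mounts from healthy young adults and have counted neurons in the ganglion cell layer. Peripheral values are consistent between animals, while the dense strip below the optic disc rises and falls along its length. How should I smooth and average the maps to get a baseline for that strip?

Your counts arise only where dye reaches cells, and it enters through the surface that the vitreous covered. Gel left over the central strip can therefore create dips while peripheral values stay consistent. In fish with thick vitreous, the peak may read two to three times too low. That size is uncertain for rabbits, so check your own slides before averaging, which would build any undercount into the baseline and could conceal later cell loss.

Start by viewing each dip alongside a peripheral field from the same mount. Retain it if the neurons are fully stained and simply farther apart. Mark it as missing if they are faint, and do not smooth across it.

Next, replace any retina whose faint areas overlap the strip. Clear the vitreous thoroughly, sparing the cell layer, and look over the centre once more before mounting. Log remnants and confirm uniform staining before you count.

Finally, average only the mounts that pass. Dips that recur at the same place in those mounts belong in your atlas.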